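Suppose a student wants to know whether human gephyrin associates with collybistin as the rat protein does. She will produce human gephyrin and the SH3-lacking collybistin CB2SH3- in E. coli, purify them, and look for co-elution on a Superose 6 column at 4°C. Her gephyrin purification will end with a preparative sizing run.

Question 1: Which gephyrin fractions should she save?

She should save the trimers and any higher oligomers, in separate tubes. With bacterially expressed rat gephyrin P1, lipid-free trimers give no complex that the column can detect, while the aggregate-like higher oligomers do. Testing only trimers could therefore suggest a species difference that does not exist.

Question 2: How should she set up the binding reactions?

She should incubate 1.5 nmol of each pool with 1.5 nmol of collybistin in 90 µL for 30 minutes on ice. She should repeat this with 1.5 nmol of Folch brain lipids in dodecyl maltoside, keeping 0.01% of that detergent in the running buffer. Lipids let rat trimers assemble, and give the most complex with higher oligomers.

Question 3: Is this certain to work for human gephyrin?

No, the behavior is established for the rat protein and may not transfer. She should run all four mixtures beside matching single-protein controls, examine the void fractions on a gel, and adopt the condition that best brings both proteins there only when mixed.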